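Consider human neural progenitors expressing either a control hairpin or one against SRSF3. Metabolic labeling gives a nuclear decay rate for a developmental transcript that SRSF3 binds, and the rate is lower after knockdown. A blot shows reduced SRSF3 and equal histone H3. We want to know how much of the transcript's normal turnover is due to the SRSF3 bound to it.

As a simple model, write the rate as k = N(a + bS). Here N is the available exosome adaptor NEXT, S is bound SRSF3, a represents basal targeting and b represents recruitment.

Crediting the slowdown to S assumes constant N. Yet SRSF3 knockdown lowers NEXT in HeLa cells, and halving N halves k even when b is zero.

Progenitors may differ, so measure N by blotting RBM7, ZCCHC8 and MTR4 in both samples against diluted control lysate. If they fall or remain unmeasured, conclude only that SRSF3 promotes turnover, possibly by maintaining NEXT.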